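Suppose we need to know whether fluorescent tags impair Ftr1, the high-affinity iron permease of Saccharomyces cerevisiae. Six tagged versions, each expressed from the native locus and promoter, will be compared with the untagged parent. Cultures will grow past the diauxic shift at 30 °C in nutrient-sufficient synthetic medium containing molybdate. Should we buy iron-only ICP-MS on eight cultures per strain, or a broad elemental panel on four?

Overexpression, the familiar objection to tagged proteins, is of little concern with the native locus and promoter retained.

Notice instead that the first option judges a supply route by the size of the reserve it feeds. Living systems often defend their essential reserves, so damage to a route may leave the total unchanged while dispensable substances drift. Here the route is Ftr1 and the reserve is cellular iron. Even deleting FTR1 can leave iron statistically normal, so eight tidy replicates could certify a dead permease as functional.

Choose the panel, and make sure it includes molybdenum. Losing high-affinity uptake can raise Mo by about 20–100% without significantly shifting iron, copper, cobalt, manganese or zinc. This is an unexplained observation with limited support, and uptake-impaired strains sometimes do have less iron or copper, so count either decrease against a tag too.

Run an FTR1 deletion and iron-limited parent first, to establish whether Mo responds with this medium, harvest and wash. If it does, treat a high-Mo strain as possibly iron deficient whatever its iron reading. The chief alternative is a mitochondrial defect, particularly if potassium and manganese are low, so check growth on glycerol with and without added iron. Accept a tag only when its strain matches the parent in both elemental profile and growth under iron chelation.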